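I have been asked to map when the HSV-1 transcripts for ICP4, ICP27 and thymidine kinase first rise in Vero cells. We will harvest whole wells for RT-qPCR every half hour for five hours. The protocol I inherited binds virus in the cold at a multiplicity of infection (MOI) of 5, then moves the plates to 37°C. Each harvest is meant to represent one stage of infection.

I need these cells to start expressing together, yet this protocol spreads onset over hours. Tightening entry is unlikely to help, because much of the variation apparently arises once genomes are inside the nucleus.

My most useful change is warming to 39°C, which narrows onset while barely moving its median. I will also raise the MOI to 20. Five already infects nearly every cell, but twenty brings the typical cell closer to the earliest ones.

So I will bind for an hour at 4°C, rocking every 15 minutes, wash once with cold PBS, and shift rapidly to 39°C at time zero. The plates must stay there, so each harvest gets its own plate, with a mock well to reveal what heat does to host transcripts.

The evidence rests mainly on a heat-responsive CMV promoter reporter. I should therefore first image a tagged native viral gene product every ten minutes at both temperatures, and compare interquartile ranges of onset across replicate wells. Even with an improvement, I expect some overlap between neighboring harvests.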